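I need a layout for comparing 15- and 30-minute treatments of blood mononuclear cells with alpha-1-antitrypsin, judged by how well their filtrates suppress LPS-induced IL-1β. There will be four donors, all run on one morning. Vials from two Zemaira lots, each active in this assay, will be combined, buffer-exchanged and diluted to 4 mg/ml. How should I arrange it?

Two lots make me pause, because manufacturing differences can pose as treatment effects. With this protein, suppression follows free Cys232 thiol, the probable reason that Zemaira, with its reducing step, works and Prolastin barely does. ATP-triggered release has the opposite preference. If my arms drew on separate preparations, I'd want their thiols measured.

For a lot to mimic an effect of time, though, the arms must receive different material. Mine all come from one mixed solution, so there is no lot difference left to balance.

An ordinary paired design will do. I'll split each donor's cells between the two times, include time-matched untreated filtrates, and compare suppression within donors.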